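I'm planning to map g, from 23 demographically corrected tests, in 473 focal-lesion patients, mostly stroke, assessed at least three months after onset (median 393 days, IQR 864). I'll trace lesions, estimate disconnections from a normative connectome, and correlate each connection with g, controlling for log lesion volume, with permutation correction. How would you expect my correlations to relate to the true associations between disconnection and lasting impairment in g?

I start from what lesion mapping assumes: stable deficits, damage with traceable borders, and anatomy resembling the reference. Mostly chronic strokes fit reasonably well. A normative connectome misses individual wiring, but represents major tracts adequately, so I expect that mismatch mainly to weaken correlations.

I wonder about the wide spread in testing times. To redraw the map, recovery would have to be substantial over that range and timing would have to track lesion location. Most spontaneous recovery occurs in the first three months, which are excluded, and the median patient is beyond a year. I would expect a little added noise, and would check by adding log time since onset as a covariate.

The correlations also treat connections separately, whereas strokes cut neighbouring ones together. Controlling for volume removes much of the general severity effect, though bystander connections can still share an association. That limits claims about individual connections more than claims about broad networks.

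I therefore expect your correlations to reflect the true volume-adjusted associations with lasting impairment reasonably well, generally somewhat attenuated, with little distortion from timing. The strongest values surviving correction will tend to be optimistic, and rarely damaged connections will remain poorly assessed.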